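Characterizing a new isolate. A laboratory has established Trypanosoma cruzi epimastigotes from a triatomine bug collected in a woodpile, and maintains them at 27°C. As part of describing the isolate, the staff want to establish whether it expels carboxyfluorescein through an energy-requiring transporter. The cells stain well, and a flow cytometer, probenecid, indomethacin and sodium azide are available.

The customary choice is to assay at culture temperature, but this can make a working transporter look absent. At 27°C these agents may shift only a small minority of cells, whereas at 37°C expect roughly a third to a half, probably because warm controls clear dye faster. Load and allow efflux for 30 minutes each at 37°C, with a parallel 27°C set. Use about 7.5 mM probenecid, 600 µM indomethacin, or an hour's pretreatment with 40 mM azide in glucose-free PBS. Isolates may differ, so compare both sets against their own controls and confirm viability at 37°C.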